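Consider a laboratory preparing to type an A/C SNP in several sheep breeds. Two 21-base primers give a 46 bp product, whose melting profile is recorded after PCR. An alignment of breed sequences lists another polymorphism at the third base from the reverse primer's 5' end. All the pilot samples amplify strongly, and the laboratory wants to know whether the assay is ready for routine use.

The customary approach tolerates 5' mismatches because extension still works, but this overlooks annealing to the original chromosome. A mismatched allele may start late and remain underrepresented, shifting a heterozygote's profile toward the matched allele's homozygote despite a strong yield.

The laboratory should move this primer, then screen about two dozen diverse sheep. Multiple reproducible heterozygote shapes call for sequencing both binding sites with outside primers and replacing the assay if either varies. Support for this effect is modest, so sequencing animals from each curve group provides the direct check.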